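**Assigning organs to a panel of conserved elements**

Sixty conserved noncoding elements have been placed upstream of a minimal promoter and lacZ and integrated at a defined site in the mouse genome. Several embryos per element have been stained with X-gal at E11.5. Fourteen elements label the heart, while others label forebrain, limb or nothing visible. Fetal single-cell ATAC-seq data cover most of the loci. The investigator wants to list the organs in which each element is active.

The customary approach is to score intact embryos under a stereomicroscope and reserve histology for ambiguous ones. Its weakness is that an embryo with unrecognised liver staining may look entirely unambiguous. The liver's natural colour and its position just under the heart are the likely causes, although this explanation is untested and the frequency of misses is unknown. A liver should be sectioned before it is declared inactive.

Begin by photographing all embryos and giving the liver its own provisional score. Select all fourteen cardiac elements for histology. To find further candidates, take the strongest ATAC peak overlapping each element, correct its signal for sequencing depth, take logarithms and convert to z-scores across cell types. Add elements whose top score falls in a liver population, counting erythroblasts. These scores only direct the search. There is no comparable evidence that forebrain or limb calls need routine histology.

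Processing matters greatly, because xylene, the usual clearing agent, can dissolve the blue deposit. Exclude it in writing when using a service. Transfer fixed specimens from 70% ethanol to 80%, 95% and three successive baths of 100%. Continue with paraffin:alcohol mixtures of 50:50, 80:20, 90:10 and 100:0. Every bath lasts 20 minutes. Xylene-free dewaxing and mounting are sensible precautions.

Collect 5 µm sections containing heart and liver. Uncounterstained bright-field images reveal the deposit, while haematoxylin and eosin establish which tissue holds it. A positive liver has stain within its cells on two or more sections. These cells may be the round, darkly staining erythroblasts in the sinusoids. Process a nontransgenic embryo for comparison, and trust a negative only after checking that previously visible staining has persisted.

When a new domain appears, cut additional embryos. Two independent embryos must agree here, whereas random integration would require three. Publish positive/scorable counts with the mode of examination, describing unsectioned negative livers as "not detected in whole mount". Finding liver activity does not cancel a confirmed cardiac call.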